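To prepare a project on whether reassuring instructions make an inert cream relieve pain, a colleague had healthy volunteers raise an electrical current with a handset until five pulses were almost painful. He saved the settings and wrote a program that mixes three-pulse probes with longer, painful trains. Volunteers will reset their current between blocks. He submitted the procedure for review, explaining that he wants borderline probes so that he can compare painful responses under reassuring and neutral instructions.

The saved settings describe how stimulation feels when volunteers control and expect it. His probes will arrive unpredictably among painful trains and may hurt considerably more. Stopping short of pain and dropping two pulses can still leave most probes painful, so he cannot yet call them borderline.

He should define pain threshold as zero on a scale from −50 to +50 and have five pulses adjusted to −5 or below in surroundings that match testing. Most importantly, he should try the complete program on pilot volunteers and find the fraction of probes rated above zero, averaged over both instructions. If it clearly exceeds half, he can try two pulses or calibration to −10. Those changes are untested, and the bias may differ in a placebo design, so he should check again, adding pulses to the long train if it no longer hurts.

Resetting the handset brings the same bias back each time. If currents and ratings both grow, he should suspect overcorrection before crediting habituation. Each block should also include both instruction conditions with identical probes, allowing a fair comparison within each person.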